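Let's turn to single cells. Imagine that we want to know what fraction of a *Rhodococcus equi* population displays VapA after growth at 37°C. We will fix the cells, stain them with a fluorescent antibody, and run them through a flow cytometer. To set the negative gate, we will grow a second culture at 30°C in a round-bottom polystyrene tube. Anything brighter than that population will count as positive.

Everything rests on those cool cells being negative, and temperature alone won't ensure it. Some plastic tubes, including polystyrene ones, switch VapA on at 30°C. Draw your gate above induced cells, and you will score real positives as negatives.

So grow the starter and the gating culture in glass at 30°C, where the gene stays off. Once the cells are killed, plastic cytometer tubes are fine. Would you prefer to culture in disposables? First stain cells from at least three tubes of that lot beside three glass cultures and a 37°C glass positive. Until the lot matches cool glass, gate on glass-grown cells.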